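Why might a large excess of reagent do only half its job? A chemical that modifies the inward-facing side of a membrane transporter can appear to block binding only partly, because too little crosses the cell membrane. With enough detergent to open the membrane, the block becomes complete.

In general, a weak response may measure delivery, and reveal little about the target.

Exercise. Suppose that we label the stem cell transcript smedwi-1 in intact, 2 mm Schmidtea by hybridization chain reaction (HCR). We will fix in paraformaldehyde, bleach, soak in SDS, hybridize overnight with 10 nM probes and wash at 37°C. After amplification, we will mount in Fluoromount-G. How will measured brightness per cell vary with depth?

Solution. The labeling reagents correspond to the modifying chemical, the transcript to the hidden site, and the fixed tissue, probably, to the membrane. Expect brightness to fall toward the interior, falsely suggesting that deep stem cells express less. Overnight hybridization won't rescue them.

The analogy might tempt you to rely on the detergent, but here SDS improves neither depth nor brightness. Which treatment works has to be learned for each material.

For these animals, use DEEP-Clear S1 for 30 minutes at 37°C, even though they are already bleached. It makes cells markedly brighter and labeling more even with depth, by a mechanism still unproven. Proteinase K mainly aids penetration, and gives no further gain with S1. Hybridize for two hours, then give four 30-minute washes at about 23°C for roughly three times the signal, checking specificity in irradiated animals. Keep the Fluoromount-G, since Scale S4 would extinguish the fluorescence, and judge the result in single deep planes.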